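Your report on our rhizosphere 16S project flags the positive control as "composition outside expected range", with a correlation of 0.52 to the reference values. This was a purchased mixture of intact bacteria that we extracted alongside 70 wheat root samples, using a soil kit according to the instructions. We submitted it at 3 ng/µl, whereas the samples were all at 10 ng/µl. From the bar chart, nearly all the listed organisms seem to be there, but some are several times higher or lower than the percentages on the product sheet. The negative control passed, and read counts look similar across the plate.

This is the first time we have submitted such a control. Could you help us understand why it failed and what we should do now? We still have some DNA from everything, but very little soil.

The likeliest cause is uneven lysis, particularly if the low organisms are Gram positive. The 3 ng/µl concentration should not matter, and the flag alone does not invalidate your samples.

First, check that the comparison used the sheet's 16S percentages, since cell or DNA percentages can differ considerably. Correlation also scores fairly even mixtures poorly.

If the mismatch remains, send us the control DNA alongside the supplier's matching DNA standard. If both are skewed, we should examine our PCR and analysis. If only your extract is, test your usual and stronger bead beating on fresh control. Include a second supplier's cell mixture, since a product can miss its stated composition even with sound extraction. If your usual method recovers that one and the original stays skewed either way, keep the method and change controls.

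Save your soil for now. Comparisons between identically processed samples generally remain useful, although the percentages are approximate and resequencing cannot correct extraction bias.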